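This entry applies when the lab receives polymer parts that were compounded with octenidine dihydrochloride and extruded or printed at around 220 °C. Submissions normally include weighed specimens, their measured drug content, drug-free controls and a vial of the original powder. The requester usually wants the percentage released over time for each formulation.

1. Heat some powder as the parts were heated, because processing can leave it active but poorly water-soluble.
2. Compare heated and unheated powder in water, since supporting evidence is limited.
3. Mix 20 g Tween 20 with 980 g water as the starting medium. Water alone can miss nearly all releasable drug.
4. Measure the heated powder's solubility in this medium at 37 °C.
5. Shake each specimen at 37 °C in at least 3 × drug load / that solubility, so saturation cannot limit release.
6. Run water and simulated wound fluid too, because surfactant probably overstates wound delivery.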